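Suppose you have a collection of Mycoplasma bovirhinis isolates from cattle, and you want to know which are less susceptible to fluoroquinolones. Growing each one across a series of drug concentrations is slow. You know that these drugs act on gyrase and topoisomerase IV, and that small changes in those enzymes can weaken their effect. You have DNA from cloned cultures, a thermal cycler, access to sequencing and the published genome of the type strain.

Amplify and sequence three targets separately from every isolate: gyrA, parC and a divergent homolog called parC′. Why the third? In Japan, at least, most isolates appear to carry it, usually together with parC, and primers drawn from the type strain overlook it. You get no warning, because ordinary parC still gives a beautiful wild-type trace. Yet roughly half of the mutants you want may have their ParC-type change only in the gene you never read.

So search field genomes for both homologs first, and anchor each primer's 3′ end where their flanking sequences differ. Then, using E. coli numbering, look for a substitution at GyrA Ser83 together with one at Ser80 in either homolog. That pairing predicts low susceptibility. GyrA alone tells you little, since nearly every isolate may be altered there. Predict higher susceptibility only when every ParC homolog present is wild type, and measure minimum inhibitory concentrations for other patterns.

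Test some of your predictions that way too. The role of parC′ is inferred from association, and these calls do not tell you whether a calf will recover.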